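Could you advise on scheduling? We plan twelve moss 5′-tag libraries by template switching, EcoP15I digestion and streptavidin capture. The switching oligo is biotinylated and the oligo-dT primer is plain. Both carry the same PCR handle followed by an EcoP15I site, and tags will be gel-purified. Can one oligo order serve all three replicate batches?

Yes, once one point is settled. An enzyme offered an extra substrate may make convincing extra products, much as iron added to an oxygenase assay probably also rearranges an endoperoxide product into an isomer. Here, reverse transcriptase may switch templates at the primer's end, and putting 5′ biotin-TEG on the primer too suppresses primer-containing byproducts.

That change is affordable only when a unique handle lets PCR reject captured poly(A) ends. Your oligos share a handle, so the beads alone distinguish the two ends of a transcript. Biotin on both would admit 3′ tags wholesale. Some byproducts may form, but yours is the design in which the conventional choice is correct. Keep biotin on the switching oligo alone, place one order, and balance the treatments across batches.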